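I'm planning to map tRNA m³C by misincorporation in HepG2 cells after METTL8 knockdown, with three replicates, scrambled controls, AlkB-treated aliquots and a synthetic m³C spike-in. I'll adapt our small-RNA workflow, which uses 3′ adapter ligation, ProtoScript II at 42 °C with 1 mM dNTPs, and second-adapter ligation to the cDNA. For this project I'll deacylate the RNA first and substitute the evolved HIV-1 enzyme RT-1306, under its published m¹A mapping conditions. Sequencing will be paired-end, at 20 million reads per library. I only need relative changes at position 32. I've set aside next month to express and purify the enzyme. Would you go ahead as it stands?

Your library design suits the question. Deacylation frees the 3′ ends for ligation, and adding the second adapter to the cDNA preserves molecules where the enzyme stops early. Depth is also unlikely to limit you. METTL8's main targets, mitochondrial tRNA-Thr and tRNA-Ser(UCN), are a small share of cellular tRNA, but even a thousandth of your library would be 20,000 reads.

The enzyme needs more thought. RT-1306 was selected to read through and miscopy m¹A. Although m³C also disrupts base pairing, a methylated pyrimidine could give a different balance of stops, errors and correct incorporation. Since you only want relative changes, a modest but reproducible error rate would do, and your spike-in would reveal it. That alone would not hold me back.

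What does concern me is the route to position 32. Coming from the 3′ end, the polymerase first meets position 37, which carries t⁶A in mitochondrial tRNA-Thr and i⁶A or ms²i⁶A in tRNA-Ser(UCN). The bulky ms²i⁶A in particular can stop reverse transcription, and tolerance of m¹A says little about getting past it. A cDNA ending there will be sequenced but tells you nothing about m³C. AlkB will not remove that obstacle, and a spike-in containing only m³C lacks it, so your controls could look excellent while one of your two targets yields few informative reads. RT-1306 may cope, but you would be spending a month without knowing that it beats an enzyme you can buy.

I would therefore postpone the purification and run one small pilot on untreated HepG2 RNA, with and without AlkB, comparing ProtoScript II with a commercial group II intron enzyme such as Induro. Judge them by how many reads cross position 37 in each target and by the AlkB-sensitive mismatch at 32. Use whichever performs adequately, and make RT-1306 only if both fail. I think it more likely than not that a purchased enzyme will suffice, and I am confident the pilot should come first.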